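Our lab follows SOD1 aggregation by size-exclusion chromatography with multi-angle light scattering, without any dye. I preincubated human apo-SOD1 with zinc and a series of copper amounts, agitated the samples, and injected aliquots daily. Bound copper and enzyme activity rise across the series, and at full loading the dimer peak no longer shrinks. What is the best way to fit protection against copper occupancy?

Hold off on fitting, because your series may vary two things at once. More copper means higher occupancy, but also more opportunity for irreversible cysteine oxidation. Metal analysis and activity miss this, and light scattering cannot resolve a few oxygen atoms.

Count thiols at every titration point and in unstripped starting material. React 0.5 mg/ml protein for three hours with 3 mM freshly made 5 kDa maleimide-PEG (1% SDS, pH 7, 37 °C), and run a denaturing gel. If shifted bands fade relative to the starting material, look for +32 or +48 Da by intact mass.

Next, measure the starting material's metals and agitate it alongside your fully loaded sample, using a Teflon bead, 37 °C and 0.1 M TCEP at pH 7. Reconstituted enzyme can resist conditions that aggregate enzyme metalated in cells. Also demetalate your top point and see whether dimer loss resumes.

Fit against occupancy only if it resumes and labeling is unchanged. If not, report starting material against apo, with actual metal contents. Thiol loss would show confounding without proving that oxidation blocks aggregation.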